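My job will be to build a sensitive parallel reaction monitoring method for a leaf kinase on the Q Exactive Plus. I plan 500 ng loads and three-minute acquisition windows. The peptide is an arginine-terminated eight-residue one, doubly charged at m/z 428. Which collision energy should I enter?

I need to break something while keeping the pieces, and beyond some point rougher handling must leave fewer worth having. Nuclei from frozen shrimp digestive gland come to mind: thawing frees them, and routine detergent can then ruin them, probably because they lie exposed.

Routine collision energy could similarly cost me fragments, making the kinase seem too scarce to measure. Normalized 27 means roughly 21 here, yet this class of peptide usually performs best on our instrument at direct settings of 10–12.

So my series opens at the minimum, 10, and rises by 2 per injection until signal plainly falls. It may fall from the outset, which I'll log as a maximum at the instrument limit. I'll keep whichever energy best suits a fragment that is clean in leaf digest.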